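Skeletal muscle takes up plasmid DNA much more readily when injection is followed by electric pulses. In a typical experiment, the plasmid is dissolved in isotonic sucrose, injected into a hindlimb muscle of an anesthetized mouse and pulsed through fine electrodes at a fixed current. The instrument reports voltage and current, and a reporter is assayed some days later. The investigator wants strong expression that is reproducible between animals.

Deliver the pulses as soon as the injection ends. Sucrose conducts poorly, and at fixed current it can nearly double the local field. Pausing to let the DNA spread seems sensible, but even a large bolus loses roughly 40% of its conductance drop in a minute. By five minutes the drop has vanished, and conductance may exceed baseline, although that overshoot is less certain. Expect a minute's hesitation to halve expression, which still leaves far more than injection alone gives.

All preparation therefore comes first. Measure baseline conductance with the working electrodes and pulse settings, and arm the stimulator to allow about twice the baseline voltage. Ideally, mount the electrodes on the needle so that they already sit within the bolus. Keep the delay minimal and uniform, and record it.

Afterward, calculate G_pulse = I/V. The relative field is approximately G_baseline/G_pulse. If conductance has not fallen, assume no gain and inspect timing, placement and leakage. These timings rest on little evidence, so test a new setup at zero, one and five minutes in separate muscles, measuring conductance and expression.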